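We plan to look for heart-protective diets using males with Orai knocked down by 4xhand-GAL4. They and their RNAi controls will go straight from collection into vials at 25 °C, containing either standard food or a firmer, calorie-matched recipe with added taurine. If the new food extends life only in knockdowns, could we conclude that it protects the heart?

Best answer: People will ask about calorie restriction, but your recipes are matched for calories.

You are, though, taking a tool's advertised target as its only one. When it has two, a change in either looks like a change in the first. The biosensor Nb37, for instance, is used to report Gs signalling but also responds to Gq/11, so Gs gets undeserved credit.

Your driver also reaches the wing hearts. Firmer food might simply trap fewer flies with damaged wings, benefiting only knockdowns and mimicking cardiac protection.

That food effect is conjecture, but Orai knockdown with 4xhand-GAL4 does damage wings, probably through those accessory pumps, and inflates the lifespan deficit about 2.5-fold. Remove both wings from all knockdowns and controls on their eclosion day, on both diets. Then repeat with the wing-sparing driver tinC-GAL4. A cardiac benefit should persist in both tests.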